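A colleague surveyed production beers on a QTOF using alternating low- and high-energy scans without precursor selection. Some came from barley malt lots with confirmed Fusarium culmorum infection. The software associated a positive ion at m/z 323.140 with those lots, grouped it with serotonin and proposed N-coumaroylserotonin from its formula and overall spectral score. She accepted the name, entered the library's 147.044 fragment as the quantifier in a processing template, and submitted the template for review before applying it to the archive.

The template needs a quantifier taken from the beer itself. None of the evidence offered shows which half of the amide carries the oxygen in question. Isomers have the same formula, can share enough fragments to score well, and can both accompany serotonin. In beer from such malt, this feature can give cinnamoyl at 131.050 in place of coumaroyl at 147.044, which puts that oxygen on the amine. Her template could then score affected beers as negative.

The most important revision is to overlay the high-energy traces for 131.049, 147.044 and 163.039 on the low-energy precursor trace. Because everything eluting is fragmented together, she should also reinject one extract with 323.1 isolated. Subtracting the acyl ion from 323.139 then gives the amine. Cinnamoyl leaves 192.090 for oxygenated serotonin or an isomer, coumaroyl leaves 176.095 for serotonin, and caffeoyl leaves 160.100 for tryptamine.

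If cinnamoyl belongs to the precursor, 131.049 should become the quantifier, with 103.055 and 77.039 evaluated as qualifiers where the scan range covers them. Collision energies for future runs should be optimized on an affected beer. The 147.044 trace should stay during development to reveal any coumaroyl isomer.

Next, she should search for other amides with that acyl group. A slightly later peak at 307.144, giving the same three fragments and an amine ion at 177.103, would tentatively be cinnamoylserotonin.

She should then spike an extract with authentic coumaroylserotonin. If it forms its own peak with a different acyl ion, the software's name is excluded. The chosen fragments must also coelute with the original feature and be elevated over beer from uninfected malt.

With those checks met, the archive can be reported as relative responses of a putative oxygenated cinnamoyl-serotonin derivative, with the amine's structure left open. Support for this assignment across barley varieties and fungal isolates is lacking, so she should repeat the acyl check for each new beer matrix.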